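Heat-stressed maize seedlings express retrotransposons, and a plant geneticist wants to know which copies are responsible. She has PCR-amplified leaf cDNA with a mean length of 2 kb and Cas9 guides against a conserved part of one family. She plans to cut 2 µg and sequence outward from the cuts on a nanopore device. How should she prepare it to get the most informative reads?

Most people would simply dephosphorylate, reasoning that only fresh Cas9 cuts could then accept adapters. But a ligation junction has two strands. Removing the sample's 5′ phosphate prevents one join, while its dA-tailed 3′ hydroxyl can still meet the adapter's phosphate. The likely product is a tethered adapter whose motor-bearing strand is unligated. It follows the cDNA through washing and enters a pore with nothing to deliver.

Now count the opportunities. At about 660 daltons per base pair and two ends per molecule, picomoles of ends ≈ 3 × micrograms ÷ kilobases. Her sample has 3 pmol, against 0.2 pmol for 30 kb DNA. At such levels, adapters can take over half the pores. The procedure follows from this.

1. Above all, the old hydroxyls must go before new ends are made. Add a chain terminator by mixing the 2 µg with 0.1 mM ddGTP, 0.25 mM CoCl₂ and 20 U terminal transferase in 50 µL of transferase buffer. Allow two hours at 37 °C and 20 minutes at 75 °C, then bead-purify.
2. The old phosphates must also go, so use heat-labile phosphatase (37 °C, 30 minutes) and inactivate it (80 °C, five minutes).
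3. Create ligatable target ends with 10 pmol of Cas9-guide complex (37 °C, 15 minutes).
4. Cas9 stays on one of those ends, costing severalfold in yield. Release it with thermolabile protease (56 °C, 10 minutes) and inactivate (70 °C, 15 minutes), as suits the enzyme.
5. Finish with dA-tailing, adapter ligation and a 0.4× bead cleanup using Short Fragment Buffer.

This reasoning predicts almost no adapter occupancy in the opening half hour, with reads running both ways from each cut. Lingering adapter points to incomplete blocking, while vacant pores point to scarce adapted target. She should check these signs, because the mechanism is inferred and experience extends only to abundant human repeats on R9.4.1 flow cells.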